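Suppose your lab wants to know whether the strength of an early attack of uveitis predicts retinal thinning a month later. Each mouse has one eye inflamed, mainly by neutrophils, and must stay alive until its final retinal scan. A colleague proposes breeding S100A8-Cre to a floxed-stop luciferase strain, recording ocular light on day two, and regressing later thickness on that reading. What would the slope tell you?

Those photons come from the infiltrate and from surrounding tissue, whose glow varies between sessions. With S100A8-Cre, diseased and healthy eyes can look alike in life, perhaps because skin masks them. You could get a flat slope even if inflammation drives thinning. So breed LysM-Cre, accepting a general myeloid readout in exchange for contrast. For your predictor, subtract the healthy eye's flux from the diseased eye's, then divide by that session's head fur flux. This advice has a narrow evidence base, so validate it in a few live mice against shams and flow cytometry.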